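A faint band stays on the blot. You've given cells LDN-193189, at a dose that abolishes SMAD1/5 signalling triggered by the growth factor BMP, yet some survives when the trigger is TGF-β. Possibly the inhibited receptor still hands SMAD1/5 to an active neighbour. Assume a complete block, and you'll underrate that branch.

Now take a plant hormone receptor, redesigned to answer to a different chemical. At high doses it still responds weakly to the original hormone, probably because its pocket keeps some affinity. Two supposedly independent switches then cross-talk. The mechanisms differ, but in each case an assumed zero isn't zero.

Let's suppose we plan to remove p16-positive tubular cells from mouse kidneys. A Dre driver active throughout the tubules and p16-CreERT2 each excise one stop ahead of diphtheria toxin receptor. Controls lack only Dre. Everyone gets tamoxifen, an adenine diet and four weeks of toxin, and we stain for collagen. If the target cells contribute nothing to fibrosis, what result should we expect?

You'd like to say no difference. But one group relies on a single block in an enormous number of cells. A rare failure, given enough opportunities, becomes a measurable effect.

The remaining stop is our imperfect inhibitor, and repeated toxin is our high dose of hormone. Any read-through could kill ordinary tubular cells, while controls keep both stops. So neutral ablation could look harmful. In liver, such scarring does occur without the subset driver, probably through leakage. In kidney, it's a suspicion.

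Unlike the hormone, our toxin may have no selective dose, so build the background into the comparison. If you get one control, keep the broad tubular driver and the receptor allele, omit p16-CreERT2, and give both tamoxifen and toxin. First run that genotype through the full schedule without adenine, with and without toxin. If the stop holds, tubular cell death and collagen should match.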